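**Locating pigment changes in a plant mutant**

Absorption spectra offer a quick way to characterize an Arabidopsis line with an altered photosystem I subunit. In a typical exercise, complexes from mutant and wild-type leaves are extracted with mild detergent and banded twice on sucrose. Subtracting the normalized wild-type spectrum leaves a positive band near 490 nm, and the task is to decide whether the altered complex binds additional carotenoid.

The band must first withstand further purification. Twice-banded complexes can still hold different amounts of adhering carotenoid, and an excess in the mutant resembles a newly filled binding site. HPLC cannot distinguish them, because extraction pools loose and integral pigment.

Sediment both preparations in parallel through fresh 10–30% sucrose, keeping the detergent mild to protect integral pigments. Recover equivalent bands, recalculate the difference with unchanged normalization, and superimpose it on the original. Disappearance at 490 nm with a stable red region points to carryover. An undiminished band merits confirmation by pigment analysis of the repurified complexes.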